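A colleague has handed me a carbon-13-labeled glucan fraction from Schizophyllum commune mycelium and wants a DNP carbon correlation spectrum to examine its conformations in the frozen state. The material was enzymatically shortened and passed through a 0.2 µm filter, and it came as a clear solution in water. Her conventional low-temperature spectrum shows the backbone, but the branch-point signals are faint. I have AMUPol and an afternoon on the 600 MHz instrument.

The fungal origin makes me pause over preparation. Intact mycelium can show no enhancement after any amount of stirring, probably because the radical stays outside the packed wall, and it calls for 10–15 minutes of grinding in the radical solution. This glucan, though, is already dissolved. There is no wall left to penetrate, and the radical will share a solution with every chain. Ordinary mixing is right.

I'll combine the sample with AMUPol, d8-glycerol and D2O to reach 10 mM radical in 60:30:10 d8-glycerol/D2O/H2O by volume, counting the sample's water as the H2O. After pipetting until the mixture is uniform, I'll fill a 3.2 mm sapphire rotor and cool it to about 100 K.

Then I'll do the routine setup, recording matched carbon cross-polarization spectra with the microwaves on and off and taking their ratio on the glucan's anomeric peaks at 99–105 ppm. A buildup measurement will set my recycle delay. Once the signal-to-noise ratio tells me how many scans I need, I'll start her correlation experiment.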